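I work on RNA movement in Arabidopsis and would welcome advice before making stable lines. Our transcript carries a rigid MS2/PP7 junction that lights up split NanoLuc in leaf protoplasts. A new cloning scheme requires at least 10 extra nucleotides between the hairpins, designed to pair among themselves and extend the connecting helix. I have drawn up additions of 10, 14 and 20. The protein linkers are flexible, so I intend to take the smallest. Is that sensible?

Make the 20-nucleotide addition your lead candidate. Halve each addition to get base pairs, then multiply by 33 degrees: your options give about 165, 230 and 330 degrees. The smallest faces the reporter halves apart, which can extinguish signal despite flexible linkers. The largest nearly realigns them, and its greater separation should cost only part of the light.

This behavior is inferred from one scaffold family and may shift in plants. Confirm the pair counts by folding each tag, then compare all three with the original in protoplasts at matched transcript levels before making lines.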